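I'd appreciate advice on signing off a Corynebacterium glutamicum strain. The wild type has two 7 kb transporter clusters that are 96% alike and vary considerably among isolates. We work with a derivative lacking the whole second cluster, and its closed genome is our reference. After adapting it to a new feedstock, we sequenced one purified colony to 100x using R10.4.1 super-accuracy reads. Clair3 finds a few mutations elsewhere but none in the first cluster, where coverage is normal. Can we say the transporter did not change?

The detail that settles this is that your starting strain already lacks the entire second cluster, as does your reference. Two long, similar copies with many differences from the reference can receive each other's reads. The resulting blend of alleles can make Clair3 pass over real SNPs while coverage looks healthy. Your cells have no second cluster to contribute reads, and your reference has none to draw them away. You can treat this as an ordinary single-copy locus.

I would finish with the same checks you would use for any gene.

1. Confirm from the run log that Clair3 used haploid settings and a model suited to your chemistry and basecaller. Record the software versions and the reference file for your methods section.
2. Define the interval you intend to describe. Include the promoter if your claim covers regulation as well as the protein sequence.
3. Run `samtools depth -a` over that interval to make sure that the normal average includes every base. A short gap in coverage would need explaining.
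4. Look at the unfiltered variant file for the same coordinates, so that you know whether your quality filter removed a candidate.
5. Glance at the alignments for clusters of clipped reads or large insertions. A small-variant caller is not designed to report events such as the arrival of an insertion sequence.
6. If those checks are clear, write that the transporter cluster is identical to that of the parent strain, and give the coordinates and depth.

There is no reason here to sort reads by their flanking sequence, assemble the cluster separately, or seek a second opinion from Medaka. Your reading of the result is sound, and your time is better spent on the mutations found elsewhere, which are the natural candidates for explaining adaptation to the feedstock.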